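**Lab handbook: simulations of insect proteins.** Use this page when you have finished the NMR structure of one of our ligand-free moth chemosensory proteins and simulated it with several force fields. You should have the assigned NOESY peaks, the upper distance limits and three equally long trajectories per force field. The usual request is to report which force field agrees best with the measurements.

1. Concatenate each force field's replicates, because separate scoring overstates violations of ensemble-averaged NOEs.
2. Calculate R = ⟨r^−p⟩^(−1/p), since short distances dominate. Use p = 3, or 6 if runs greatly exceed the tumbling time. Average max(0, R − limit) over the whole list.
3. Trace the largest violations to their peaks, because one misassigned residue can decide the outcome. Apply corrections to every force field.
4. Confine conclusions to your protein, because replicates miss differences between proteins. General recommendations require dozens of proteins, several metrics and mixed-effects modeling (force field fixed, protein random).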